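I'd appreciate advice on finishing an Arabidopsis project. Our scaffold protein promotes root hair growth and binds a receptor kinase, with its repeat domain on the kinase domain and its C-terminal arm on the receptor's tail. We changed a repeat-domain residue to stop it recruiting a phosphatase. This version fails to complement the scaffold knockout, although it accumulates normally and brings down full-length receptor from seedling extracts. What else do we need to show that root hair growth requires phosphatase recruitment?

You mainly need to know whether the altered repeat domain still holds the receptor. The arm could keep the two proteins together on the beads after the repeat domain has let go, so your blot is compatible with a scaffold that has two defects.

Start in protoplasts, preferably from the knockout so that native scaffold cannot interfere. Express normal or altered scaffold with each of three receptors: the complete protein, one without the tail, and one without the kinase domain. Confirm similar expression and include an unrelated bait. Use the same scaffold and tag as in your complementation lines, because a change tolerated by the repeats alone may be disruptive in the whole protein.

The receptor without its tail gives the crucial answer. If normal scaffold recovers it and altered scaffold does not, the kinase-domain contact has been damaged. If neither recovers it, you will need another way to assay that contact.

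Then work out what the plant needs.

1. Disable the arm's receptor-binding site and test complementation. Rescue would show that the tail contact is dispensable, while leaving both repeat-domain interactions as candidates.
2. Make shorter scaffolds and record receptor binding, phosphatase binding and rescue for each. One that restores root hairs without binding the phosphatase would count against your model.
3. Remove the scaffold's docking patch from the kinase domain, if you can map it, and ask whether growth still responds to the scaffold. This requires matched lines with measurable receptor activity. Check another response that uses the phosphatase for wider disturbance.

Your interpretation is supported if the altered scaffold keeps each receptor contact separately. Otherwise, say that it loses phosphatase recruitment and one receptor contact, and that growth may need either or both. With today's data you can claim only that the residue is necessary. Even clean pull-downs from extracts will not tell you binding strength or prove direct contact.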